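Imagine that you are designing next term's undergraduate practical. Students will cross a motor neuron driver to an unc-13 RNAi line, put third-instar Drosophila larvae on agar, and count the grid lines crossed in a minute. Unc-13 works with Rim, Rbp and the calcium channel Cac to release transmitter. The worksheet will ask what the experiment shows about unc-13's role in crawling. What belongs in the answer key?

Most of us would confirm that unc-13 mRNA is down and credit any sluggishness to that gene. But in these neurons, unc-13 RNAi also lowers cac and Rim mRNA, and either loss could affect crawling.

Nor can you guess the pattern from who works with whom. Rbp RNAi halves unc-13 message, more or less, and strips about two-thirds of Unc-13A from active zones. Go the other way, and Rbp message stays put.

So before term, sort motor neurons from knockdown larvae and from controls matched for driver, transgenes and insertion site. Collect enough independent samples to see a drop of 30–50%. Run efficiency-corrected qPCR for unc-13, cac, Rim, Rbp and an unrelated gene, normalizing to αTub84B and EF1α. Then stain for the partners and total the signal in each Brp-marked active zone. Give the students those measurements with confidence intervals, so they can judge which losses are ruled out.

And in the answer key, give full marks for attributing slower crawling to a combined perturbation of unc-13 and its depleted partners.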